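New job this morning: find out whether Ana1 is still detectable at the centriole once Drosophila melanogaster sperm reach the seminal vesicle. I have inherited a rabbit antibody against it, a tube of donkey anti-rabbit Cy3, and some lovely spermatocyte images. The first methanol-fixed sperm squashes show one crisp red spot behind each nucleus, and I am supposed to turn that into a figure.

I can't trust that spot yet. In mature fly sperm, most donkey and goat IgG secondaries light up that very place with the primary left out. I'll restain with an anti-rabbit alpaca VHH or chicken IgY secondary. Only a few of those are known to be clean, so mine goes on mature sperm alone first, under identical conditions, and must leave the nuclear base dark. Clean spermatocytes prove nothing, because younger cells can lack this background. My rabbit primary is IgG too, so I'll add matched nonimmune rabbit IgG and confirm any signal with fluorescently tagged Ana1.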